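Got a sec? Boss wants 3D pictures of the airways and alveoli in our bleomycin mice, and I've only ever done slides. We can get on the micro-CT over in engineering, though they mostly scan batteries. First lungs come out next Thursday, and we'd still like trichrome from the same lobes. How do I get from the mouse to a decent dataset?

I'd inflation-fix the lungs, embed them in wax and scan them unstained, which leaves your trichrome unaffected. Inflation matters most, because collapsed lung mimics fibrosis.

On Thursday, euthanise by anaesthetic overdose to spare the trachea, open the chest and flush PBS through the right ventricle. Cannulate the trachea, instil 10% neutral buffered formalin from a 20 to 25 cm head until filling stops, tie off, and immerse for 24 hours. Separate the lobes and process as usual, with vacuum to remove air. Trim excess wax and scan without the cassette.

Ask engineering for 40 to 50 kV, no filter and a rigid mount, since battery settings will wash out tissue. Use about 6 to 8 µm voxels for whole-lobe airways and fibrosis, then 2 to 3 µm on a smaller region for alveoli, ideally a narrow core if you can spare one. Tissue is faint against wax, so ask for drift correction and phase retrieval to keep thin walls clear of the noise. Allow several hours per lobe and overnight for alveoli, request 16-bit TIFF stacks, and view them in 3D Slicer. Section only after checking the scans.

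Results in unstained wax vary between labs, so send them an old lung block this week as a trial and compare the slices with its stained sections. If contrast is poor, stain the new lobes overnight in 1% iodine in ethanol, scan sealed in ethanol, and destain with thiosulfate before embedding. For the crispest alveoli, dehydrate a spare lobe and dry it from hexamethyldisilazane in a fume hood, though its histology will suffer.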